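At first glance, I'd call a drug demethylating if it woke a methylated gene in cells with scarce, truncated DNMT1, the methylation-maintaining enzyme. That would be wrong for histone-directed inhibitors, which wake it with methylation intact. The damaged enzyme is probably also bad at gathering other repressors.

My reading on trypsinogen is similar. Substituting a new cleavage site for the segment that keeps this protease inactive reduces yield and eventual activity, possibly because that segment also assists folding. In both, a part known for one task seems to be doing another.

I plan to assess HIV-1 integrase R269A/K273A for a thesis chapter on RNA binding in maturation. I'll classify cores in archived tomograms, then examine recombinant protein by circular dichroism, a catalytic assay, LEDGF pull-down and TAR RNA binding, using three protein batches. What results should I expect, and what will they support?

I too am treating a part as though it had one task. These two residues are my equivalent of the missing stretch of DNMT1 or trypsinogen, and their other task is binding host INI1/SMARCB1, which in this case is established. I expect weak RNA binding, abnormal cores and largely reassuring controls, tempting me to give RNA all the credit.

But this mutant, like K264A/K266A, impairs INI1 and RNA binding about equally, and nothing on my list would show it. I'll add INI1 residues 183–304 alongside TAR in subsaturating Alpha assays with the C-terminal domain, at about 100 mM NaCl. W235F should retain both interactions and W235E lose both. If my mutant shows the expected double loss, confirmed with full-length protein, I'll write that maturation needs this surface and that the responsible partner remains unresolved.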